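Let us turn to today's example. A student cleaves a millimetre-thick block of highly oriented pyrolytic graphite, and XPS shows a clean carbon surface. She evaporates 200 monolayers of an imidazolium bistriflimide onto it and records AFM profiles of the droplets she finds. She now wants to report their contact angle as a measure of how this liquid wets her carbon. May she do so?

Yes, she may. You would hesitate if her carbon were a thin evaporated coating on something like indium tin oxide. An ionic liquid can displace such a coating at this dose, leaving droplets on the support even though XPS showed full coverage beforehand. You would then inspect it after deposition and use only doses it survived. But her sample is a block of graphite, with no other material underneath to uncover. She should fit the profiles as usual and report the angle for graphite, along with its spread and the dose.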